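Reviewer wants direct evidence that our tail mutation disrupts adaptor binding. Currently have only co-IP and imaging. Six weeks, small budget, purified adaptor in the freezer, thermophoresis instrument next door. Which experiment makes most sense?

I'd use the thermophoresis instrument, titrating your adaptor against fluorescent wild-type and mutant tail peptides. That tests direct binding, uses little protein, and avoids labeling the adaptor. It assumes the site is a short linear motif, so if you need the whole tail, express and label that instead.

Order the peptides now, as synthesis often takes two to three weeks. Ask for about 15 to 25 residues around the motif at 95% purity, with a dye that matches the instrument, attached through a spacer away from the site. Keep the native C terminus free if it's involved, and include the phosphate if binding requires one. Add unlabeled versions of both for competition. While you wait, check the thawed adaptor by gel filtration for aggregation.

Start with 20 to 50 nM peptide and sixteen twofold dilutions of adaptor, reaching at least ten to twenty times the expected Kd, or 100 µM or more if it's unknown and solubility allows. Use HEPES with 150 mM NaCl and 0.05% Tween-20, matched across the series, since glycerol from the stock can produce a false curve. Spin everything, check for capillary sticking, and run three independent titrations. Showing that unlabeled wild type competes while the mutant competes poorly rules out a dye artifact. If the mutant never saturates, report a lower limit for its Kd.

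If the traces misbehave, the same peptides work for fluorescence polarization in a plate reader. If you can't concentrate the adaptor enough, a pull-down with purified GST-tail fusions and a GST-only control is cheap and still shows direct binding, though less quantitatively. ITC is worthwhile only if you have milligrams to spare.

Should the two peptides bind equally, the mutation may act through phosphorylation or localization in cells, and your claim would need adjusting. With a phosphate-dependent adaptor such as 14-3-3, a mutation beside the phosphosite can lose the co-IP yet only moderately weaken the synthetic phosphopeptide, because it also hinders the kinase. If yours is that kind, compare phosphorylation in cells on a Phos-tag gel while the peptides are being made. Aim for first curves by week four, leaving two weeks for repeats or a fallback.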